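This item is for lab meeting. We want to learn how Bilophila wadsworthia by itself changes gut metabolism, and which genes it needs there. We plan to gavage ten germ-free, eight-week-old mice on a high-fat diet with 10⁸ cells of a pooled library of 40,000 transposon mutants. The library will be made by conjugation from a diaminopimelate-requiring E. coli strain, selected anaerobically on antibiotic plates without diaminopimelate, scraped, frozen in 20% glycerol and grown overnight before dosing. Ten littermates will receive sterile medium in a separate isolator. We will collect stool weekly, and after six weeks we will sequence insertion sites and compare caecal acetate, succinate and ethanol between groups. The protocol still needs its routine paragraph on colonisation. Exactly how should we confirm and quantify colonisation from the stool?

The usual answer is species-specific qPCR on stool, so consider how that could mislead you. DNA from the gavage could mimic colonisation, but it should clear within days, and you sample for six weeks. An insertion could disrupt the qPCR target, but only in a tiny fraction of the pool. A bottleneck could remove mutants despite a high total load, but your insertion sequencing will show lost diversity.

What qPCR cannot establish is that Bilophila is there by itself. The library has been mixed with E. coli, and its removal rests on withholding diaminopimelate. That stops donor growth without guaranteeing that every cell dies. Neighbouring Bilophila make diaminopimelate and might cross-feed survivors, and scraping collects everything without colony purification. Survivors would face little competition in a germ-free gut, where diet or Bilophila might supply the missing nutrient.

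Carryover is only a risk, but E. coli produces acetate, succinate and ethanol, precisely your readouts. The controls would stay sterile, the qPCR would look excellent, and ordinary contamination plates would miss a donor that still needs diaminopimelate. Supplemented plates incubated in air would reveal it cheaply, because Bilophila cannot grow there.

I would therefore write the paragraph this way.

“Fresh stool will be collected from every mouse before gavage and weekly, and weighed. B. wadsworthia will be quantified by species-specific qPCR targeting tpa, against genomic standards spiked into germ-free stool, with extraction blanks. Loads will be reported as genome equivalents per gram, with the detection limit. Colonisation will be defined as sustained detection from week one, with controls remaining negative. To test for donor carryover, the overnight library culture and each stool sample will be plated on antibiotic-free LB containing 0.3 mM diaminopimelate and incubated aerobically at 37 °C for 48 hours, and any colonies identified. A trial culture from the frozen library must pass this test before mice are dosed.”

I am fairly confident that Bilophila will colonise. I cannot tell whether the donor has survived, which is why that first plate should precede the gavage.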